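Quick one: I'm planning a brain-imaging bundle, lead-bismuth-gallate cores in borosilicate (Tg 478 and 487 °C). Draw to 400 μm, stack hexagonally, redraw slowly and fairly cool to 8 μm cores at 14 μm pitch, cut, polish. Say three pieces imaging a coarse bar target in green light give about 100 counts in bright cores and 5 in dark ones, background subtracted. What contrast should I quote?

Let's put the two levels on the board, 100 bright and 5 dark. For a bar target we normally use Michelson contrast, the difference over the sum, which gives 95/105. Before quoting it, we should ask whether the fabrication could make that number misleading.

We have two very different glasses in contact while hot, so lead and bismuth could diffuse outward and blur the index step. With 8 μm cores at 14 μm pitch, there is 6 μm of cladding between neighbours, and we would need mixing over a couple of micrometres from each side to spoil their isolation. Taking a rough heavy-cation diffusivity of 10⁻¹⁷ to 10⁻¹⁵ m²/s in a cool draw, and several minutes in the hot zone, we get about 0.05 to 0.5 μm. Any mixing from the first draw is shrunk roughly thirtyfold by the second. We would expect a slightly graded edge on a still strongly guiding core, because the index difference is large and the evanescent field dies away within a fraction of a micrometre. More decisively, we are measuring finished pieces, so whatever leakage diffusion causes is already included in those 5 counts.

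Next we ask how far the number carries. Coarse bars span many cores, so they test overall leakage and stray light more than the finest resolution. At this pitch, sampling limits us to periods of roughly 25 to 30 μm, and contrast will fall as we approach that. This affects how we label the result without changing its value.

So we quote a Michelson contrast of about 0.90, equivalent to a 20:1 bright-to-dark ratio. We state that it comes from background-subtracted core intensities in three pieces under green light, and give the bar width and bundle length alongside it.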